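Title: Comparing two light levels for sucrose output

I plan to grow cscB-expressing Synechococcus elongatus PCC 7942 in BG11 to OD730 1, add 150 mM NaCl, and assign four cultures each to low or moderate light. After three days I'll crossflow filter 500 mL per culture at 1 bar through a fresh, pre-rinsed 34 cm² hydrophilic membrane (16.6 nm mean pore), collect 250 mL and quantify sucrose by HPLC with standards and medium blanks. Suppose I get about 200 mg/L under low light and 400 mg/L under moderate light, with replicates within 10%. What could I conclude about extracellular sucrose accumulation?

Let's start with whether the filtrate represents the medium around the cells. Could the membrane, or the cell layer building on it, hold back sucrose? Sucrose is neutral and about 1 nm across, while our pores average 16.6 nm. To create a twofold difference, fouling would have to reject half the sucrose in the low-light samples alone. That takes something like a nanofiltration membrane, and a cake of cells and polysaccharide is far too open. It will mainly slow the flow.

For adsorption, we'd need to lose about 50 mg from our 250 mL onto 34 cm², or roughly 15 g/m². That is implausible for a very soluble sugar on a hydrophilic surface. Removing half the liquid concentrates the cells but leaves a freely passing solute essentially unchanged.

We might also ask whether pumping releases the sucrose that salt-stressed cells store. Taking rough values of 1 mL of cells per litre and 200 mM inside, that whole pool is about 70 mg/L. Even extensive breakage would struggle to explain a 200 mg/L gap, and small, walled cells in their own medium should mostly stay intact at 1 bar.

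So we can conclude that moderate light gave about twice the extracellular sucrose concentration after three days, roughly 400 versus 200 mg/L, well beyond the replicate spread. This is net accumulation per culture volume. We'd need biomass measurements over the run to say how much reflects more cells and how much reflects greater output per cell.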